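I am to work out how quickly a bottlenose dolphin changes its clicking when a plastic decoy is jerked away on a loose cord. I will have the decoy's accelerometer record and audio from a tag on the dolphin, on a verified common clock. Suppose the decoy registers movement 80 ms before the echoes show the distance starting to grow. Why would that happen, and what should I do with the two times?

A target has to accelerate before it can outrun its pursuer. My decoy can therefore be moving while the dolphin is still gaining on it. A similar lead can occur with porpoises chasing spheres, though the evidence is thin.

I can't yet say what fills my 80 ms. The cord might be tightening and turning the decoy with hardly any effect on the echo, in which case sensor onset would inflate the latency. Or the dolphin might already hear the decoy gathering speed, so timing from the reversal would flatter its reactions.

I need an echogram, made by stacking echo envelopes aligned on each click. Across 10–20 pulls, I'll mark sensor onset, the first break from trend in echo range or level, and the reversal, and report latency from all three.

I'll also request a few trials that merely take up the slack. If they draw more responses than no-pull trials, I'll remove that cue or quote a range. Otherwise, I'll use the reversal if the echo holds its trend until just beforehand, and the first echo change if it breaks much earlier.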